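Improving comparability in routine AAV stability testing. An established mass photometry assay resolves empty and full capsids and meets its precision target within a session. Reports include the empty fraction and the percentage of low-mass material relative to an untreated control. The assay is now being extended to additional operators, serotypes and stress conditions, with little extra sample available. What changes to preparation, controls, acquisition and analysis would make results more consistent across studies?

The most useful change is to run one shared reference AAV in every session, alongside each study's matched untreated control. The reference reveals operator and day effects, while the control shows what the stress changed. Freeze the reference in single-use aliquots from a plentiful lot so that it costs no study sample.

Reconsider the low-mass metric, though. On bare glass in PBS, intact AAV8 gives broad counts below 2 MDa, probably from brief surface contacts. Heating above about 60 °C makes capsids stick and lowers this background, so damaged samples can look cleaner. Subtracting a blank or untreated control cannot correct that.

I would then standardise the following:

- For preparation, fix the slide surface, diluent, low-binding plastics, mixing and time from dilution to recording, ideally under a minute. Aim for about 1e11 particles/mL in the drop and use the same dilution for stressed samples and controls. Keep stress volume, container and cooling constant, since surface losses matter in small aliquots.
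- For controls, include a formulation blank at matching dilution, and stress it too when surfactants are present. A deliberately damaged reference, verified independently, confirms that each operator can detect degradation.
- For acquisition, fix warm-up, field of view and recording time, and calibrate every session. Collect at least 1,000 capsid events, randomise sample order and run the reference first and last.
- For analysis, lock the software version and lower mass cutoff. Define windows from each vector's untreated peaks, since genome length moves the full peak, and keep them fixed across its stress series. Keep negative masses and report unbinding/(binding + unbinding) in mirrored capsid windows. Suspect background if low-mass counts on both sides of zero track it.

Pay particular attention to denominators. Report empties as a fraction of intact capsids, and low-mass material as counts per intact capsid, unassigned unless confirmed by nuclease (DNA) or analytical ultracentrifugation (fragments). Express empty fraction changes as differences from the control, because ratios to a nearly clean control are unstable. Add dilution-corrected capsid counts to catch losses that percentages hide.

Before rollout, have each operator measure untreated and stressed reference in duplicate on three days, preparing dilutions independently. Use that variation to set control chart limits and the smallest reportable change. If operators disagree, have them measure one shared dilution and analyse the same files to separate preparation, acquisition and analysis effects. Each new serotype then needs a short dilution series and one sample per stress type to check linearity, peak separation and unbinding, since it may not behave like AAV8.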